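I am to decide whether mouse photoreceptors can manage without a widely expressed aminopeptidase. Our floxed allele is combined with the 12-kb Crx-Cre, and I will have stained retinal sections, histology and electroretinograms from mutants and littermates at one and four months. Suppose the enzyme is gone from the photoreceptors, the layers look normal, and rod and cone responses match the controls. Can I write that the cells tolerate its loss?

The 12-kb Crx-Cre also deletes in the pigment epithelium, so defects need not originate in photoreceptors. In mice lacking HSP90α, removing HSP90β with it causes retinal whorls and poor growth, whereas BAC-Crx-Cre spares growth and early layering, though most outer segments fail. That makes BAC my default for removing a widely needed function. Here, however, I would have no defect to misassign, and my sections would confirm that the protein is gone. Given those readings, I will keep the line and write that photoreceptors tolerate the loss through four months.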